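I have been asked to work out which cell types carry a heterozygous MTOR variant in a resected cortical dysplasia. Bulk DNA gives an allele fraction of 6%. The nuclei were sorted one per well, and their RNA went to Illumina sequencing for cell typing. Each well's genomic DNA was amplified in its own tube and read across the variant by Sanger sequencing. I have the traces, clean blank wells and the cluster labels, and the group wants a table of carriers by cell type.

My first thought is whether I need a second, stricter call set. That need arises when nanopore amplicons from pooled 10x cDNA are assigned to nuclei by barcode alone. Even consensus calls can then give far too many mutants, possibly because chimeras and barcode or UMI errors create spurious molecules. With those data, I would name carrier types only from molecules whose barcode and UMI also appeared in the Illumina reads for MTOR.

But each of these genotypes comes from one nucleus's DNA, amplified and read separately. Templates from different nuclei never shared the genotyping PCR, and no barcode has to be decoded to tell me where a trace belongs. There is no UMI to corroborate, so ordinary calling is right.

I will call each good trace, join it to its cluster label by well, and report mutant and genotyped counts for each type. I expect about 12% carriers overall, somewhat fewer with allele dropout. Types with only a few genotyped nuclei will be marked unresolved.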